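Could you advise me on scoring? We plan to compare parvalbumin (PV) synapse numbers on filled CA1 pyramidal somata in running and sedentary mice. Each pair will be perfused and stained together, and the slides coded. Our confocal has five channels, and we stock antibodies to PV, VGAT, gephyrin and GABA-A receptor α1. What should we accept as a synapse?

Most people would fret about staining batches, but processing each pair together covers that.

Think instead about whether your entry criterion will describe every synapse or just the conspicuous ones. A filter fitted to robust examples removes a whole class of weaker ones. In nucleosome mapping, fragile particles are cut into DNA fragments shorter than the standard size window, so occupied promoters look depleted.

Requiring gephyrin could be your size window. You would lose scaffold-poor synapses, and if running merely raised gephyrin content, you would report new connections.

On mouse neocortical somata, about 20–35% of confirmed inhibitory synapses can have no detectable gephyrin, and the positive boutons are the larger ones. Not every lab finds this, and I can only suspect it in hippocampus, so test it in both groups.

Image the fill and all four antibodies. With gephyrin switched off, mark every PV-positive, VGAT-positive bouton touching the soma, trying several size cutoffs. Accept those with receptor signal between bouton and cell, choosing the distance limit against a shifted-channel control. Then reveal gephyrin, and report appositions, receptor-confirmed synapses and the gephyrin-positive fraction separately. Finally, send some negative contacts for array tomography or serial electron microscopy to learn whether they are real synapses.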